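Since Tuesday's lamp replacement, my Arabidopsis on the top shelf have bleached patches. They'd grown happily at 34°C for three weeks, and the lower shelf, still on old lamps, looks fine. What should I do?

Your new lamps are most likely brighter than the old ones, and the plants are photobleaching. Heat impairs photosynthetic repair, so plants coping at 34°C have little margin for extra light. Today, dim the lamps, add neutral shade cloth or move the plants down until they receive what the lower shelf does, typically 100 to 150 µmol/m²/s.

These are the causes to check, likeliest first:

1. There is too much light. Compare both shelves at rosette height with a PAR meter, including the center and edges. A phone lux app gives a rough comparison if the lamps are the same type. Bleaching on exposed surfaces, with green tissue where leaves overlap, supports light damage.

2. The lamps are heating the leaves. The chamber can read 34°C while the top shelf is several degrees hotter. Compare leaf temperatures with an infrared thermometer a few hours after lights on. If the top is more than a degree or two warmer, increase the lamp distance and airflow, and keep the pots from drying out.

3. The spectrum has changed. Suspect this if intensity and temperature match. Compare the old and new lamp codes, and check that any cover or diffuser was refitted, since it may have been blocking UV. Confirm that the timer wasn't reset too.

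Photograph the plants now and follow the young leaves. White patches won't turn green again, and a few more may appear from damage already done, but healthy new growth within a week means you've fixed it. Plants with green centers usually recover. If the damage keeps spreading, refit the old lamps or move everything to the lower shelf.

If this is an experiment, don't pool the shelves, and repeat the top shelf for any stress or physiological measurements. Before replacing the lower lamps, record their output so you can match it, and run new fluorescent tubes for about 100 hours before setting the final level.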